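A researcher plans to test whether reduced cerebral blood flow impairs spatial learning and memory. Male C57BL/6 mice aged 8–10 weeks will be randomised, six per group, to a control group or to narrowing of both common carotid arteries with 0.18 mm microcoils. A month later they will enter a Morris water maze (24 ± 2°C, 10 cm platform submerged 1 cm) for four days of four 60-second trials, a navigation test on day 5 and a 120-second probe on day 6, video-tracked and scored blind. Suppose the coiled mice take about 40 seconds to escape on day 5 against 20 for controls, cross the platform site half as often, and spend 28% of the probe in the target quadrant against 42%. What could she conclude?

She could conclude that carotid narrowing, her model of reduced cerebral blood flow, impairs spatial learning and memory in the water maze, provided the differences hold up against the variation among six mice per group.

The coiled mice take twice as long to escape after the same training, and they remember the platform's position poorly. Slower or less motivated swimming after surgery is worth considering, because it could lengthen escape times and reduce crossings. However, it would not readily explain the quadrant result. A slow mouse that knows the location still concentrates its search there, and a 120-second probe gives it ample time to arrive. The coiled mice spend 28% of their time in that quadrant, close to the 25% expected by chance, whereas controls show a clear preference at 42%. They have also had a month to recover, and her tracking already provides swim speeds to report alongside these measures.

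With randomisation and blind scoring, the three measures together support a spatial learning and memory deficit.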